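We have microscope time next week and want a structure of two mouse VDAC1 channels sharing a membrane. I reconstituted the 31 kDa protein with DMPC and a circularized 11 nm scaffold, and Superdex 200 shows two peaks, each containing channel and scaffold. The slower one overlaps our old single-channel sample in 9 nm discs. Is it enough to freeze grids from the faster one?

Freeze both separately, and look for your pairs in the slower peak first. The scaffold fixes the perimeter, so a second VDAC gets in by displacing about 65 lipids. That can turn a wide, lipid-filled disc into a compact oval that elutes later, even where single channels in 9 nm discs appear. The overlap therefore tells you nothing reliable about occupancy, and freezing only the faster peak risks missing your target. Support for this behavior is still slim, so count barrels in class averages from a short screening session before committing to full collection.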